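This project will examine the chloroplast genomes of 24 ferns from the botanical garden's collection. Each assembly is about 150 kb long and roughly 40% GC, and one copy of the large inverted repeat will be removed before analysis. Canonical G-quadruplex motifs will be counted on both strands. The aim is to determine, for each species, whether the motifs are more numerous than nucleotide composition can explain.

The primary test will hold composition fixed within 1-kb windows, because whole-genome randomization would level any G-rich regions and make their chance motifs appear excessive. Each window will undergo a dinucleotide-preserving shuffle in place, and the full sequence will be rescanned. After 1,000 rounds, p will equal (1 + rounds yielding the observed count or more)/1,001. An excess seen only against whole-genome randomization will not be called enrichment. Because this window size is borrowed from bacteria and may not be ideal for chloroplasts, we will also report results at 200 bp.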